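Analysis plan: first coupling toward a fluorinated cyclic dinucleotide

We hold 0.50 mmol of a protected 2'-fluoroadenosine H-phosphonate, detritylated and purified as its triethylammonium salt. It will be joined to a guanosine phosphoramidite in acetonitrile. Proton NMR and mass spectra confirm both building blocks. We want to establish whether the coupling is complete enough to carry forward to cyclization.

Conversion will be assessed after dichloroacetic acid and pyridine treatment, although no trityl group remains. The untreated salt may barely dissolve in acetonitrile, causing poor coupling that extra pyridinium trifluoroacetate or ethylthiotetrazole would not correct.

We will dissolve the salt in 6 mL of dichloromethane, add 90 µL of water and 6 mL of 6% dichloroacetic acid in dichloromethane, and stir for 10 minutes. After adding 0.73 mL of pyridine, we will evaporate and co-evaporate three times with anhydrous acetonitrile. There will be no wash or column, because residual pyridinium dichloroacetate is the probable activator.

The first criterion is that the residue dissolves in about 1.25 mL of anhydrous acetonitrile. Only then will we add 0.65 mmol of amidite in acetonitrile, reaching 5 mL, and stir for 10 minutes at room temperature without added activator.

The second criterion is a phosphorus NMR spectrum, taken before oxidation, showing phosphite triester near 140 ppm and retained H-phosphonate near 0–6 ppm.

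Support for the treatment is limited, so a small portion will first confirm acid tolerance and coupling.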